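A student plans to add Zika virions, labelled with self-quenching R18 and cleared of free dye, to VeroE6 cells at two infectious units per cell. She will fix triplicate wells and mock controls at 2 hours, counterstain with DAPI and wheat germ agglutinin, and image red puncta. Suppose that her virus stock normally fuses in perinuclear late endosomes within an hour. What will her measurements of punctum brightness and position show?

If her images misled her despite clean mock wells, the likeliest cause would be something in the labelled stock, which the mocks never see. Heavy R18 loading could reduce infectivity, for example. To change the pattern, though, it would have to stop most particles from trafficking or fusing. Self-quenching R18 labelling is generally compatible with flavivirus fusion, and a modest loss of titre would mainly reduce the number of bright spots. Titrating the labelled stock would settle this.

R18 can also transfer between membranes without fusion. With free dye removed and only two hours of incubation, I would expect that to add some background without dominating. After fusion, the dye dilutes into the endosomal membrane, which is large enough to relieve quenching but still small enough to appear as a spot.

She should therefore see bright red puncta concentrated around the nucleus, with any unfused surface or peripheral particles dimmer and mock wells essentially blank. Puncta may outnumber the two infectious units per cell, since physical particles exceed infectious ones. She should fix with formaldehyde and avoid methanol or detergent, which extract R18. If she wants to attribute the brightness specifically to fusion, a bafilomycin-treated well should show much less of it.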